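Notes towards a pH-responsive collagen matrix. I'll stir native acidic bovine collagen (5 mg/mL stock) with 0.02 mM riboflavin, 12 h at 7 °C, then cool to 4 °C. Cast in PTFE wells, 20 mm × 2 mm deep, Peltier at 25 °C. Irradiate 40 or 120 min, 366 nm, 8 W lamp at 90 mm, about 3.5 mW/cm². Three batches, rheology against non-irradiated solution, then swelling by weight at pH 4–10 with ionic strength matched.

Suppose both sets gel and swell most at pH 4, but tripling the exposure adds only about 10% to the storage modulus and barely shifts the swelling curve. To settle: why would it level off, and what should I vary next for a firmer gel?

Most likely the photochemistry is nearly finished by 40 min, so extra light adds few crosslinks. Vary riboflavin first, then collagen concentration.

The exposures deliver about 8 and 25 J/cm². Riboflavin bleaches as it works, and on a rough estimate each molecule could absorb several hundred photons within 40 min, so little of the 0.02 mM may remain active. Collagen also has few reactive histidine and tyrosine residues, and gelation makes it harder for the remaining ones to meet. Either limit would flatten both modulus and swelling. Maximum swelling at pH 4 fits the network's net positive charge there.

Could the longer exposure be heating and denaturing the collagen? Each well receives only about 11 mW. Even fully absorbed, that gives roughly 0.1 °C across 2 mm of water, and under 1 °C allowing for a few millimetres of PTFE above the Peltier. Samples stay near 25 °C, well below unfolding in the mid-thirties, so heating doesn't explain the plateau.

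Next run: hold exposure at 40 min and compare 0.02, 0.05, 0.1 and 0.2 mM riboflavin. Absorbance through the well will be only about 0.4 at the highest level, so light will still reach the bottom. If the modulus rises, sensitiser was limiting. If it stays flat, move to a more concentrated collagen stock. Repeat the swelling curve on the firmest gel, since a tighter network will probably give up some pH response.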